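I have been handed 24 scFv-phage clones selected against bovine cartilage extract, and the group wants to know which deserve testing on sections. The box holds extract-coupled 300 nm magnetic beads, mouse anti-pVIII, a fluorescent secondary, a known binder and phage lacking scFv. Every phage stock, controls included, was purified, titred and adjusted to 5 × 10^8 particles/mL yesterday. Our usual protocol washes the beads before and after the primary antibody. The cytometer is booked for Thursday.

Could a clone look bright here without binding anything? That happens with untitred supernatants. High producers leave more phage stuck nonspecifically to the beads, anti-pVIII stains them, and one threshold no longer suits every well. In that setting it can help to add the antibody before any wash, probably because free phage absorb the excess.

These stocks, however, are all at 5 × 10^8 particles/mL, and so is the negative control. No clone has a numerical advantage, and the control measures background at exactly the concentration I am using. I have no spread of titres to protect against, so I will follow the usual protocol.

1. I will confirm the coating with an antibody against a protein known to be in the extract.
2. I will mix 40 µL of beads, carrying about 200 ng of protein, with 100 µL of each stock and leave them overnight at 4°C. Both controls get replicate wells.
3. I will pellet the beads at 8,000 × g for 10 minutes, remove the unbound phage and wash in PBS.
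4. I will add anti-pVIII at 1 µg/mL, shake for one hour at room temperature, then spin and wash again.
5. I will stain with the anti-mouse secondary at about 4 µg/mL and record the geometric mean fluorescence of 10,000 events.
6. I will divide each reading by the average for phage lacking scFv and shortlist ratios of at least two, remembering that this line is arbitrary.

Before trusting the shortlist, I need to see that the negative replicates agree and that the known binder stands clear of them. Even at equal titre, brightness depends on antigen abundance and scFv display, so I will not present the order as an affinity ranking. The shortlisted clones will go on to sequencing and cartilage sections.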